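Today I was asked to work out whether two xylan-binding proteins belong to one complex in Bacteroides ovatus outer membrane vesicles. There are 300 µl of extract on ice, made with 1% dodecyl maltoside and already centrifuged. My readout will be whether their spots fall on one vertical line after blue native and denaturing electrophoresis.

I cannot judge alignment from streaks, and direct loading may give me just those. Vesicle lipid is the suspected cause, and once solubilised it will not pellet in another clearing spin.

I will therefore mix 250 µl with 2.25 ml of chilled native buffer containing 0.5% dodecyl maltoside and reduce it to 250 µl over a 100 kDa ultrafilter. Complexes should stay behind while smaller material passes. Dye goes in last.

This wash has little testing behind it, so my leftover extract will run alongside, matched for protein, to show whether it helps.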